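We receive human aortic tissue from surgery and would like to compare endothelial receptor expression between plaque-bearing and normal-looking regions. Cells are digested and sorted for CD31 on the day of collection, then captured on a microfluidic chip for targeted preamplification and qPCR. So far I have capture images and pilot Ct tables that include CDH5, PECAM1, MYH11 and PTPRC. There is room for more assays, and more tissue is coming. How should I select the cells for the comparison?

Your endothelial cells come from a wall dominated by smooth muscle, and your assay detects trace transcripts. They could all carry low MYH11, in which case demanding its absence would remove them all. This pattern rests on sparse mouse evidence, so let your own data decide whether to relax the rule.

1. Profile smooth muscle cells from both kinds of region. This reference matters most, because it shows what full MYH11 expression looks like.

2. Use intron-spanning assays, since lysates can retain genomic DNA. Add ADGRF5, ADGRL4, LGR6 and MRGPRF.

3. Keep visually confirmed single cells expressing GAPDH and HPRT1.

4. Calculate expression as 2^(LoD − Ct), typically with a detection limit (LoD) of 24. Set undetected reactions to zero.

5. Plot each foreign marker in candidates and reference cells. Faint MYH11 in nearly every candidate calls for a threshold. A minority at reference strength suggests contaminants or doublets, which can survive sorting. If most candidates are negative, strict exclusion is fine.

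6. Where a threshold is needed, start at (median candidate Ct + median muscle Ct)/2, provided this falls in a clear gap. Retain CDH5-positive cells whose MYH11 is undetected or has a Ct above it. Mark overlapping cells as ambiguous.

7. Confirm that retained cells generally express ADGRF5 and ADGRL4, with LGR6 and MRGPRF low or absent. Check that these genes separate the lineages in human tissue. Strong expression of both sets suggests a doublet.

8. Exclude on detection alone for foreign markers without widespread background, such as PTPRC.

9. Count losses by marker and region, and investigate any rule that removes most candidates. Recheck thresholds in plaque, since atherosclerosis can lower markers of both lineages.

10. Repeat the comparison with the cutoff moved one or two cycles each way, and distrust receptors that follow residual MYH11.

Weak MYH11 could reflect transcription or carried-over RNA, so alone it does not establish a mesenchymal transition.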